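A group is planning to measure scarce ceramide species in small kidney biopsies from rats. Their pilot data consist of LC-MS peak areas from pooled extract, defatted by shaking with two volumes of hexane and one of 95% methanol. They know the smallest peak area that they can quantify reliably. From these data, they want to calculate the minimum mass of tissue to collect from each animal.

The required mass follows from how much ceramide reaches the detector. Partitioning divides it into a methanol amount M and a hexane amount H, leaving the share f = M/(M + H). For tissue mass m, concentration c, injected fraction q and response r, the area is A = rqfcm. The minimum mass is therefore A_min/(rqfc).

Treating f as nearly one is reasonable for phospholipids, but for ceramides it drops steeply with water. If f₀ is the share with anhydrous methanol, expect roughly 0.75f₀ at 2% water and 0.4f₀ at 5%, without an evident chain-length trend. Extrapolating from the pilot would thus demand nearly twice the tissue needed at 2%, which already removes most triglycerides and cholesteryl esters. A deuterated standard added before extraction cancels f from concentration estimates, but cannot enlarge A.

These factors are provisional for kidney. Partition a pool in triplicate at 0%, 2% and 5% water, and measure both layers, correcting for dilution and response. Choose the least water that clears enough fat, then calculate m_min = m_pilot × A_min/A_pilot from that condition, keeping q fixed.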